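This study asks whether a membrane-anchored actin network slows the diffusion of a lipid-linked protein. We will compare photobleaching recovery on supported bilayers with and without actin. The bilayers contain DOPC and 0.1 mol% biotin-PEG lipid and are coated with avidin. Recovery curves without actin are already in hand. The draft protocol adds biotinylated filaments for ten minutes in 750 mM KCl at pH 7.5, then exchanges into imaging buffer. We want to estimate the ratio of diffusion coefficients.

The comparison requires that a network actually forms, so we will change the loading buffer to 50 mM KCl. Avidin is positive at this pH and attracts negative actin, bringing its biotins within reach. High salt screens this attraction and can leave the membrane almost empty. Unchanged diffusion could then be misread as evidence that actin has no effect.

1. We will saturate each bilayer with avidin and rinse away free linker.
2. Using a cut tip, we will introduce phalloidin-stabilised filaments, with one monomer in six biotinylated, at 10–100 nM actin. Dilute additions limit clumping.
3. We will wait ten minutes per addition and repeat until coverage levels off, expecting two to five rounds. We will then rinse with five to ten chamber volumes of loading buffer.
4. We will score stationary lines in TIRF as attached filaments and inspect dots in widefield for waving tails. If filaments hover over open membrane, we will check and lower the salt before supplying more. Hovering over a dense layer indicates saturation.
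5. Parallel chambers will receive unbiotinylated filaments, since charge alone might hold actin on avidin. If many remain, we will repeat the preparation and the baselines with neutravidin.
6. We will measure coverage again in imaging buffer, before and after bleaching, because a salt change can alter retention.
7. We will fit the recovery curves and divide the diffusion coefficient with actin by that without actin, using matched buffers and linker. Each chamber will count as one replicate, and its ratio will be reported alongside its coverage. Nearly bare chambers will be reported as failed preparations.

Support for the loading condition is largely qualitative, mainly contrasts 50 mM with 1 M KCl, and does not establish biotin specificity. We will therefore check coverage and biotin-blocked controls over a short salt series before collecting further diffusion data.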